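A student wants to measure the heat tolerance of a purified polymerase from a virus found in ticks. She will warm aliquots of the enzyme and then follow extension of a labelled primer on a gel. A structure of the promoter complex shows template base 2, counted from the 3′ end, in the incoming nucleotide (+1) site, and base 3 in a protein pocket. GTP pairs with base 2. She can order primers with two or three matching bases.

1. Which overlap should she start with?

She should choose two, which ends opposite +1. A third match promises stability, but the protein has made that base inaccessible.

2. Why might three matches work without GTP yet fail with it?

GTP probably outcompetes the badly seated primer at +1. Binding is enough, so unprimed RNA need not appear.

3. Evidence for this effect is limited. How can she check before heating anything?

She should test both primers without GTP, if the template permits extension, then with GTP, then with all four NTPs. A vanishing product calls for less overlap.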